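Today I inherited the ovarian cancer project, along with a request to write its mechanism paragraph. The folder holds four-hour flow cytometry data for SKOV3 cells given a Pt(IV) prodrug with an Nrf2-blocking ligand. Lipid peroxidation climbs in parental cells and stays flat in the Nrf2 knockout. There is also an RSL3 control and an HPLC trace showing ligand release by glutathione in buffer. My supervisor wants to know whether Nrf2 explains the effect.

My first instinct is to say that removing the target removed the effect. But what else did the deletion remove? Nrf2 supports cystine import, and this drug does nothing useful until it is reduced. I would get the same flat signal if the knockout had barely released it by four hours.

Nothing in the folder separates those readings. RSL3 addresses only the assay ceiling. A higher knockout baseline could coexist with slow activation. The HPLC trace tells me what glutathione can do in a tube, whereas protein cysteines might do the job in cells.

First, I need both lines treated with vehicle and matched amounts of prodrug, ligand, cisplatin, and ligand plus cisplatin. Our ligand-free Pt(IV) would face the same reduction barrier, so it is no substitute. If cisplatin succeeds where the prodrug fails, I will suspect entry or activation.

Second, I will measure absolute glutathione in treated and vehicle samples, work out 1 − treated/vehicle, and plot peroxidation baselines with the fold changes. Those numbers only describe the cells.

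Third comes the measurement I will actually decide on. I need total cellular platinum for uptake and DNA-bound platinum over total for release, in each genotype at 4, 12 and 24 hours. The later samples could catch delayed activation. Similar uptake with a smaller bound fraction would mean impaired activation. Agreement on both, with headroom, would support Nrf2 dependence.

Fourth, I want Nrf2 overexpression, which leaves the reductant supply available. A blunted but persistent response would suggest partial dependence. If ligand alone lowers Nrf2 targets without peroxidation, I will call it a possible platinum sensitizer.

Other groups disagree on whether such drugs need glutathione, so I will check uptake and release in parental cells after buthionine sulfoximine. Slow activation is still only my hypothesis. Today's paragraph will say that the knockout showed no response at four hours.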